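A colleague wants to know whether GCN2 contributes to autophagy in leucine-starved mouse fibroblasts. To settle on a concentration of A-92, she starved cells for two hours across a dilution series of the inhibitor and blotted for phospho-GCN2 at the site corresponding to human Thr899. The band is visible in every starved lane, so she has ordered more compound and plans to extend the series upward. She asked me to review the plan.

GCN2 can keep phosphorylating itself at A-92 doses that already block its phosphorylation of eIF2α. Her persistent band therefore does not show that the drug failed. Going higher could backfire, because excess A-92 can itself raise phospho-eIF2α, sometimes only a few-fold above a useful dose.

She should run vehicle and twofold steps from about 1.25 to 20 µM in both fed and starved cells, with the timing of her autophagy experiment. She should probe phospho-eIF2α (Ser51), total eIF2α and a loading control. With R as phosphorylated over total eIF2α, the remaining response is (R starved with drug − R fed with vehicle) / (R starved with vehicle − R fed with vehicle).

Her working dose is the lowest that brings this near zero without lifting R in fed cells, however strong phospho-GCN2 looks.

Labs report mixed results on this mismatch, and it may not extend to starved mouse cells. She should check that GCN2 knockdown similarly suppresses the rise in phospho-eIF2α and has a similar effect on autophagy.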